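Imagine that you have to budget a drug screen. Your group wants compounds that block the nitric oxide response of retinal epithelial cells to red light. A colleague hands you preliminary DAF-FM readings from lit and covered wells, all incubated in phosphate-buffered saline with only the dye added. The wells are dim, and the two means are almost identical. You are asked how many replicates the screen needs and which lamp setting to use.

Most of us would put that tiny difference into a power calculator, get an enormous sample size, and turn up the lamp. But these cells had no fuel, so there may have been no response to detect. Replication cannot repair that.

In retinal pigment epithelial cells, expect red light to lift the signal by around 15% when pyruvate is present and to do nothing detectable without substrate. With succinate, it can lower the signal by about a fifth. The effect you are budgeting for depends on the buffer, even in its sign.

So begin with a new pilot. Use DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate at 37°C. Beside it, run substrate-free buffer and whichever fuel the screen would otherwise use, each with foil-covered shams on the same plate. Do not assume that glucose or arginine will stand in for pyruvate. Deliver 635-nm light at 0.8 mW/cm² for 60 minutes.

Read at once, then repeatedly for several hours, since the gap can narrow early and reopen around an hour and a half. The dye accumulates signal, so production rates come from slopes. For every buffer and time, calculate 100 × (exposed − sham)/sham. Keep the raw values in view, because a dim sham magnifies percentages.

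Next, confirm that a nitric oxide scavenger suppresses the response and that illuminated dye without cells does not reproduce it. If the wells remain dim and unresponsive in another buffer, return to pyruvate before touching the lamp. Then vary dose through exposure time, holding irradiance fixed because it affects signal per joule. Look for a plateau near 3 J/cm².

Now you can calculate sample size, using the difference and variability from the buffer that the screen will actually use. My figures rest on one line, one wavelength and one probe, so your pilot has the final say.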